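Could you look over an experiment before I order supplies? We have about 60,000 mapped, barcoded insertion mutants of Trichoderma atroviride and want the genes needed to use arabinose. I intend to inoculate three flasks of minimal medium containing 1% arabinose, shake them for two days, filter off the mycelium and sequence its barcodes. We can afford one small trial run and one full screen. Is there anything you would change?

Yes, replace the flasks with agar and sequence newly formed conidia. Liquid mycelium can give replicate correlations around 0.1, perhaps because chance differences among germlings persist in hyphae that never remix. Expect nearer 0.6 from plates.

Revive your library on rich agar supplemented with amino acids, nucleobases and vitamins. Divide the fresh conidia among a starting reference, triplicate 1% arabinose plates and triplicate 1% glucose plates. The glucose set filters out general sporulation defects. After about 84 hours at 28 °C, collect and mix each replicate's conidia for DNA.

Use insertions in the central 90% of coding regions, requiring three reads per barcode and twenty per gene across compared samples. Average log2(final relative abundance / reference relative abundance) by gene. A hit needs fitness below −1.5 and fitness/standard error below −3 against both the reference and glucose. Confirm it with an individual mutant.

Evidence for the plate advantage is limited, so spend your trial run checking sporulation on arabinose, replicate correlations and depletion of known pathway mutants. Depletion alone can occur in a mostly noisy screen.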